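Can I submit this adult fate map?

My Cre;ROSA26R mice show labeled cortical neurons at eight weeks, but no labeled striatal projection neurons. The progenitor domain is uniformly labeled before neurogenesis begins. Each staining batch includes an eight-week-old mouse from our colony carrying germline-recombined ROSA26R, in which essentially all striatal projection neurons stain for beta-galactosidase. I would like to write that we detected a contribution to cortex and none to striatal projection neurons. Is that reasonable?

Yes, go ahead with the data you have.

An empty region misleads when Cre acts too weakly or too late, or when recombined neurons fail to express detectable reporter. Recombination is the first suspect, as ROSA26R covers most adult forebrain neurons with an appropriate driver. Your early, uniform progenitor labeling answers that concern.

On expression, labs have had different results. There are qualitative, unexplained indications of missed neurons in Fgf8-CreER and Fgf17-CreER lineages, even late in gestation, so coverage is worth checking in one's own material. That would often mean a second cross to a neuronal reporter such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ.

Your germline-recombined animals have already supplied the check. They show that this allele, once recombined, is detectable in the relevant neurons, at the relevant age, with your protocol. Recombined descendants among those neurons would have stained, so another reporter is unnecessary.

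Show that control beside the map and write, "With this driver and ROSA26R, we detected a contribution to cortical neurons but none to striatal projection neurons at eight weeks."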